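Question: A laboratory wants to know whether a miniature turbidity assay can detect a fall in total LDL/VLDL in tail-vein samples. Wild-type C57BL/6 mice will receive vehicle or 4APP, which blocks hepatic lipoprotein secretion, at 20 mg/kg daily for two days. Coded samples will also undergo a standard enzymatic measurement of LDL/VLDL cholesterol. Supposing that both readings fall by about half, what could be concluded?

Model answer: A bulk measurement is being used to certify depletion. That can mislead when the real target is a chemically altered subset, whose share may grow as the bulk shrinks. With this regimen, for instance, oxidation per unit of LDL can almost double as LDL halves, leaving oxidized LDL about where it began. A claim about that species would need its own measurement per volume of plasma.

Here, however, the target is total LDL/VLDL. No inference from whole to subset is being made, and cholesterol is an appropriate reference.

The laboratory could conclude that the drug lowered these lipoproteins and that the miniature assay detected the fall, agreeing with the standard method under these conditions. It should report both readings relative to vehicle and accept the cholesterol check as planned.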